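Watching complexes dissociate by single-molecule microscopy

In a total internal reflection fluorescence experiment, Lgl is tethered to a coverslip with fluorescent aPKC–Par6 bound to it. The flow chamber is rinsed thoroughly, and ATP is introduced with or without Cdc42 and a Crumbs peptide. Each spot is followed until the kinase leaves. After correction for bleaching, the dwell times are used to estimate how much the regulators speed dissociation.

Rinsed complexes, like those on beads, are likely to be mostly nucleotide-free. ATP then releases them rapidly without the slow ADP exit that the regulators appear to stimulate, and better time resolution cannot recover a skipped step. First fill the chamber with 10 µM ADP and 10 mM MgCl2 to recreate the stalled product state. Then image at 16 °C while introducing 100 µM ATP, with or without regulators, and compare departure rates. Since occupancy is inferred and this format needs validation, confirm that ADP pretreatment markedly lengthens dwell times with ATP alone.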